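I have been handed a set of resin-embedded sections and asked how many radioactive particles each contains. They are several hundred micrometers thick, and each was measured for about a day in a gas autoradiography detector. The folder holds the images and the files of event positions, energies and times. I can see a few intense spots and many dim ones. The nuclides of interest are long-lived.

My first impulse is to count everything above background, but that could inflate the answer. Above roughly 100 µm thickness, surface air pockets can make dim spots in this detector, probably through discharge. Dust makes false spots too. Spectra will not reliably sort them, and if I shift a section, its pockets will move just as its grains do.

What I need is each spot's history, even for the intense ones. I will split the whole run into 25 equal intervals and plot the fraction of the spot's counts in each. A particle should stay level within counting noise. A pocket tends to climb for about 4–10 hours and then plateau, so I must keep the opening hours. Dust and electronic artifacts tend to fade, and either kind of artifact can be erratic. A level trace with very few counts settles nothing.

Then I will look for voids under suspect spots by electron microscopy and map the elements at steady ones. I will list steady sources, probable artifacts and unresolved spots separately, with each section's thickness.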